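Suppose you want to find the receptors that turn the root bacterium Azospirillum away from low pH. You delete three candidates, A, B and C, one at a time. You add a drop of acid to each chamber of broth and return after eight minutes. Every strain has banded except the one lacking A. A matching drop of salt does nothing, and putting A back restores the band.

Have you found the sensor? You cannot tell yet. That drop may have acidified all the broth, and A might matter only in those surroundings. Both controls would still pass. Meanwhile, B and C could each be sufficient for sensing the gradient.

So watch the response as it begins. Supply acid continuously from a micropipette, at roughly 0.4 picoliters per minute, so that bulk pH stays put. Film the first ten to thirty seconds, using single and double knockouts. Assign the receptors by which deletions stop swimming cells from clearing around the tip.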